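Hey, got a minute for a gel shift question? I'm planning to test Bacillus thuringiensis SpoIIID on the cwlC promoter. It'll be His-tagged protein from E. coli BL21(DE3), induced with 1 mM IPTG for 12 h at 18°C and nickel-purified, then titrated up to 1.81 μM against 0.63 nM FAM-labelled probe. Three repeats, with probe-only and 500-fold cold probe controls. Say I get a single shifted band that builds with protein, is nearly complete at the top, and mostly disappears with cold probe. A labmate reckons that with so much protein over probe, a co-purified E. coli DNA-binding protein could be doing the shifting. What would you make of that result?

My first thought is that your labmate's arithmetic is fair. A contaminant at 1% of the top dose would be roughly 18 nM, well above the probe, and a few E. coli DNA-binding proteins, such as CRP and Fur, can stick to nickel. But it would have to bind this Bacillus fragment tightly and give the only band, while a roughly hundredfold larger amount of SpoIIID, itself a DNA-binding protein, did nothing. With a clean prep, I find that unlikely. The large excess over probe is normal, since occupancy depends on protein concentration relative to affinity.

Could anything else make the band? Leached nickel could encourage His-tagged protein to cluster, but I'd expect smearing or material in the wells. Imidazole and salt would mostly weaken binding, and carried-over nucleic acid would tie up protein. Sticking to tubes would lose signal without creating a discrete band. Binding to FAM itself wouldn't be competed by unlabelled DNA. None of these explains your result well.

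I'm more careful about what the competition means. A 500-fold excess is only 315 nM, against up to 1.81 μM protein. Losing most of the shift at that dose would suggest that each fragment takes up several proteins or that only part of the prep is active. A scarce contaminant would also be easily competed, but both ordinary explanations are plausible for a small recombinant DNA binder. And identical cold DNA competes for nonspecific binding too, so it can't establish sequence preference.

I'd read your result as SpoIIID binding the cwlC promoter fragment in vitro, and I'd go ahead, checking purity on a Coomassie gel. An anti-His supershift or an empty-vector mock purification would answer your labmate directly if the prep looks dirty. To claim sequence specificity as well, show that an equal mass of unrelated DNA competes much less effectively.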